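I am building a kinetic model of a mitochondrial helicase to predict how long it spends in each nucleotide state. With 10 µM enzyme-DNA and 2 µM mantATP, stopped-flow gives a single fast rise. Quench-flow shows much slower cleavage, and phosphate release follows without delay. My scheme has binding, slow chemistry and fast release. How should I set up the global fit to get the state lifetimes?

Those lifetimes depend on whether the slow step really is chemistry, which your data leave open. A slow rearrangement followed by rapid cleavage could look identical. Its fluorescence rise would coincide with the fall from escaping mantADP, and the two can cancel.

The net amplitude is about fD × ΔFD − fT × ΔFT, where f is fraction bound and ΔF is enhancement over free nucleotide, for the diphosphate (D) and initial triphosphate (T) complexes. With fT near one, a doubled enhancement disappears if half the product leaves.

Before fitting, measure kon and koff for mantADP and other labeled diphosphates on enzyme-DNA. Calculate Kd = koff/kon and fD ≈ [E]/([E] + Kd). Aim for a Kd around 1 µM or lower, with a triphosphate that is hydrolyzed and binds several times faster than the next step.

Repeat all three assays with that analog, since rates depend on the label. If a slow phase tracks cleavage, try the corresponding ATPγS and verify negligible hydrolysis. Persistence supports assigning the wait to a rearrangement before chemistry. If no product binds tightly enough, model release explicitly and report lifetimes under both schemes.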